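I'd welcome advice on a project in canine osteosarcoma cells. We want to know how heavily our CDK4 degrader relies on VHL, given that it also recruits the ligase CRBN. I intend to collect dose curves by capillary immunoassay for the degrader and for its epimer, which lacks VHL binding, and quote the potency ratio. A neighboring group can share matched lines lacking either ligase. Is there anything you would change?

Flipping a stereocenter can change how well a degrader works through its other ligase. The epimer of AB3067, another VHL/CRBN compound, outperforms its parent against BRD4 in HEK293 cells, where VHL loss nevertheless weakens the parent by tens of times. Should your pair share that behavior, your ratio would understate VHL's role.

Borrow the lines. Give all three your unchanged degrader, diluted threefold from 3 µM to about 5 pM, and sample across 24 hours. Compare half-maximal concentrations and rates between each knockout and wild type, confirming by ligase restoration if feasible. Add the epimer to wild-type and VHL-null cells, and quote your ratio only if the compounds agree in the latter.

A labmate asks, "Does anyone know why that epimer is better?"

Not for certain. It binds CRBN better in live cells but similarly in lysates, so probably more enters or accumulates. It might also form a more productive complex with CRBN and BRD4. Either way, base your answer on the unchanged degrader with and without VHL.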